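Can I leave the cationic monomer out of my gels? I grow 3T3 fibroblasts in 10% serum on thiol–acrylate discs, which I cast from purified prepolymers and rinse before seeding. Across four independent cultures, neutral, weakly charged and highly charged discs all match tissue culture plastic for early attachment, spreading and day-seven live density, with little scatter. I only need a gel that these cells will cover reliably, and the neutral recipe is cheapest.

Your neutral discs already match plastic, and that settles it. Brief rinsing misleads when neutral gels perform poorly, probably because of leachable residues, while strong charge hides the inhibition. That pattern calls for dialyzing cured gels for several days and comparing them with rinsed ones. You have no suppressed colonization to explain, even on the formulation most vulnerable to it. Use the neutral recipe with your current rinse, keep the routine plastic control, and report that these fibroblasts need no added charge under your culture conditions.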